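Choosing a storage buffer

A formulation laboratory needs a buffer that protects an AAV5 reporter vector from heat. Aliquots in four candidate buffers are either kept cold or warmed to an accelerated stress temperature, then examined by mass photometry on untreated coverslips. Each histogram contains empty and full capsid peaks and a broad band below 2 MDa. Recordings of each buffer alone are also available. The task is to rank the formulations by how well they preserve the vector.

Most analysts would first subtract each blank and choose the buffer with the smallest remaining band. That ranking may simply reward adhesion. With rAAV8, intact capsids that bind and unbind are accompanied by spurious low-mass counts, which no blank contains. Heating makes capsids carrying VP1 and VP2 stick, so a damaged sample can look cleaner, whereas VP3-only capsids keep unbinding and look worse. Subtracting the cold aliquot therefore fails too. This explanation is inferred from rAAV8 in PBS and must be tested for AAV5 in every buffer.

Begin with signed histograms for all aliquots, including the cold ones. Count binding events, B, in the capsid window and unbinding events, R, in the matching negative window. The fraction U = R/(B + R) approaches 0.5 for reversible contact and zero for sticking. Next, total the events from 0 to 2 MDa and from −2 to 0 MDa. When both totals move with U, the band is suspect and should not decide the ranking. Their difference is not a dependable fragment count.

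Then establish what is physically present. Measure with and without nuclease, which removes free genomes and exposes capsids that appeared full because ejected DNA remained attached. Examine the same aliquots by sedimentation velocity at 230 and 260 nm. The band is background if nothing sediments more slowly than capsids, and it remains unassigned without independent evidence.

Finally, account for the capsids. Compute empty/(empty + full) and require it to exceed a verified full-only control's mean by more than three standard deviations. An increase may reflect faster loss of full particles, so attribute it to ejection only with verified empty-free starting material or an internal standard, such as pBR322 on APTES-coated glass. Estimate large aggregates from the absorbance removed by gentle centrifugation. Rank the buffers on confirmed fragments, DNA release and capsid loss.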